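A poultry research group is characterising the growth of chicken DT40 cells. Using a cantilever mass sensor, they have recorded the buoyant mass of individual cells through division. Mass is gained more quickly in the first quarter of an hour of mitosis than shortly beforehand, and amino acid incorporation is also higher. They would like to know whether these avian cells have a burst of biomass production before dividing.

Reweigh the cells with mitotic swelling inhibited, and check that the inhibitor spares translation, before claiming a burst.

**Why is higher amino acid incorporation insufficient?**
Solutes entering a swelling cell can add buoyant mass. They may account for the extra gain even when protein synthesis increases at the same moment.

**What should the group measure?**
They should compare vehicle with the sodium–proton exchange inhibitor EIPA, starting at 10 µM, present from one to four hours before mitosis onward. Evidence comes from mouse cells and is thin, so they must verify reduced swelling and normal G2 growth in DT40. For each cell, they divide the mass-normalised slope over the first 15 mitotic minutes by that over the last 30 minutes of G2. Ten-minute O-propargyl-puromycin pulses in both conditions test prophase translation relative to G2.

**How should they interpret the outcome?**
With translation unchanged, the inhibited rate better represents net biosynthesis, and the difference between mean ratios is swelling-associated. A surviving excess supports a burst. Reduced translation leaves the two explanations unresolved.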